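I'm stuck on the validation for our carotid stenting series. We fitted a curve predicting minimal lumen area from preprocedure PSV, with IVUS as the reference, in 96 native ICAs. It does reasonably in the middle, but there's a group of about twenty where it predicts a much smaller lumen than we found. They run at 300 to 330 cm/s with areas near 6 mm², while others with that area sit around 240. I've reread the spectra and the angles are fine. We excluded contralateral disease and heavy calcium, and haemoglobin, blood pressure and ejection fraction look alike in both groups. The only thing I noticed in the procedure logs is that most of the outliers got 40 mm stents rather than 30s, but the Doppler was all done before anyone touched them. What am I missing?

You're probably missing lesion length. The stent can't have affected the Doppler, but the operator chose it to cover the plaque, so a 40 mm stent is likely marking a longer lesion that was already there.

Beyond about 7 mm, longer carotid stenoses tend to run faster at the same area, so your curve reads the higher peak as a smaller hole. Possibly the slow layer at the wall thickens and the core speeds up to carry the same flow. Length also adds resistance, but at around 6 mm² autoregulation can usually maintain flow. An extra 10 to 15 mm could account for most of your gap, though the effect doesn't hold everywhere and needs checking in your series.

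Measure length in all 96, blind to the residuals, from the calibrated angiograms, in diastole and in the view where the lesion looks longest. Include the entire narrowing, shoulders as well as throat. Keep IVUS for area, but avoid it for length because the probe slides with each heartbeat. Plot the residuals against length. A steady trend, especially within each stent size, would be good evidence.

Then fit PSV = a × length/area + b, leaving out near-occlusions and flagging lesions under about 7 mm. Rearranged, area = a × length/(PSV − b), which only works when PSV is well above b, so also try fitting log area on log PSV and log length. Check that cross-validated errors beat PSV alone and no longer trend with length. For use before the procedure, length will need to come from duplex or CTA, checked against your angiograms.

If length explains little, look next at flow. An ICA supplying both anterior cerebral arteries or a fetal posterior cerebral artery carries more blood despite a clear opposite carotid. Check the intracranial images and whether distal ICA velocity and calibre are also greater. After that, reread the outliers' IVUS, since an oblique catheter or a missed throat overstates the minimum area, and confirm that none was imaged after predilatation.

Keep the twenty in the analysis whatever you find. If nothing explains them, report the wider prediction limits, and if length does, describe it as a post hoc finding that needs a fresh cohort.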